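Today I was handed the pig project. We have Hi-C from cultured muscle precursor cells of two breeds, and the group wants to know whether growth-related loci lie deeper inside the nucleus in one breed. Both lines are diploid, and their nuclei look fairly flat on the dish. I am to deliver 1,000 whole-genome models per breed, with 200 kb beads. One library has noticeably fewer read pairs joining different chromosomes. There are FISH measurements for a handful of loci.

The result is a radial position, so I first need to think about what places a chromosome in these models. Much of that comes from a huge number of individually rare contacts with other chromosomes. My instinct would be to trim at around 1%, but that would distort the profiles and blur A/B segregation. Even 0.008 is too high. I will aim for an interchromosomal cutoff of about 0.002, chosen apart from the intrachromosomal one. Since 1,000 × 0.002 is two, some contacts will occupy only two models. I need them anyway, for their combined effect.

Can I trust that number in pig? Its basis is narrow and simulated, with nothing on ligation noise or lower cutoffs, and my software may behave differently. To calibrate, I will declare one population the truth, compute its contact map, and reconstruct it in triplicate at several cutoffs. I want a value that returns the radial profiles I started with.

For the real builds, I will work down from frequent contacts to rare ones. At every level I will cycle through contact assignment and coordinate optimization until they settle. I will also use several random starts per breed, then compare profiles and compartment segregation over the last levels. A shift between levels that exceeds the scatter between starts means the cutoff is still shaping my answer. I must not stop because violations look low, as that score ignores whatever I left out.

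The weaker library worries me, because missing interchromosomal signal could masquerade as a breed difference. Lamin DamID together with FISH restraints can help compensate, and the flat nuclei are another reason to request DamID. I will treat both breeds alike and reserve some FISH loci purely for validation. Plausible chromosome folding will not be enough for me to report that a locus has moved.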